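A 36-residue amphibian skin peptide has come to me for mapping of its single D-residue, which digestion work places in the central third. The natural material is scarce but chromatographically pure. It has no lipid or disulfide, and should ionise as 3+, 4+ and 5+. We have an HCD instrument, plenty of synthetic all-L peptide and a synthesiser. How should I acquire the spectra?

The obvious worry is that all-L peptide will dilute the change, but the material is already pure.

What remains is that I can select several forms of one molecule, and need one that distinguishes two nearly identical samples. Whenever the answer is a difference, tuning on a single standard can favour a setting that gives handsome data and no discrimination.

My temptation would be 3+, on the argument that less mobile protons preserve stereochemical effects. Yet in a lipidated 31-mer, 3+ fragments well and misses central sites that 4+ reveals. With no known mechanism, I can only suspect similar behaviour here, and cannot assume that 4+ wins. A bad choice would consume the natural sample and leave a flat profile that seemed to contradict the digestion work.

So precursor charge has to be chosen on a known epimer. I'll make one with a D-residue at position 18 and compare it with all-L at each of the three charges, starting at 20% normalised collision energy with about twenty spectra apiece. After dividing intensities by the matched-fragment total, I'll look first at doubly charged y ions. A useful precursor should give a significant gain one or two bonds C-terminal to the site, around y18 or y17, while independent reference runs should differ by almost nothing. Only a charge that passes gets the natural sample, and I'll report its site as a window of about three residues.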